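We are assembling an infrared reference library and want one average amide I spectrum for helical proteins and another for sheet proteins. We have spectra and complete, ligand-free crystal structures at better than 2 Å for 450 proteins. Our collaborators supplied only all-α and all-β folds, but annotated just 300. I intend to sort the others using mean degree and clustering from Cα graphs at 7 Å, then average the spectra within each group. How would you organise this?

Change how you draw the links before you sort anything. At 7 Å, the two folds give overlapping values, so each reference spectrum would be contaminated by the other class. Your two statistics can do the job, but on Cα graphs they need a narrow band near 5.5 Å, which has already closed at 5.0 Å. Since you have complete coordinates, links based on chemical interactions will give you more latitude.

1. Join two residues only if they follow one another in the chain, have a main-chain or side-chain hydrogen-bond donor and acceptor within 3.8 Å, are both hydrophobic with side-chain carbons within 5.0 Å, are oppositely charged with side-chain nitrogen and oxygen within 6.0 Å, or have disulfide sulfurs within 2.2 Å. Count each pair once. This selectivity matters most, because accepting every heavy-atom contact leaves the classes mixed.

2. Summarise each graph of N residues and E links by k = 2E/N and by C, the mean of 2t/[d(d−1)]. For any residue, d counts its contacts and t counts the links among them. Treat the term as zero when d is less than two.

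3. Reserve some annotated families for a final check, and fit a logistic regression on k and C to the rest. Helical proteins should tend to sit higher on both axes.

4. Within the training data, vary the hydrogen-bond distance and record where separation persists. Expect roughly 3.4–5.0 Å to be usable and 3.2 Å to be too strict. The hydrophobic distance needs little attention.

5. Freeze the settings and check each class on the reserved families. Scores from proteins used in tuning can flatter the classifier.

6. Assign the 150 unannotated proteins, examine doubtful ones in a structure viewer, and average the consistently normalised spectra. Compare those averages with the ones from annotated proteins alone.

Keep screening out mixed folds as the library grows, because this rule would force them into one of your two groups.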